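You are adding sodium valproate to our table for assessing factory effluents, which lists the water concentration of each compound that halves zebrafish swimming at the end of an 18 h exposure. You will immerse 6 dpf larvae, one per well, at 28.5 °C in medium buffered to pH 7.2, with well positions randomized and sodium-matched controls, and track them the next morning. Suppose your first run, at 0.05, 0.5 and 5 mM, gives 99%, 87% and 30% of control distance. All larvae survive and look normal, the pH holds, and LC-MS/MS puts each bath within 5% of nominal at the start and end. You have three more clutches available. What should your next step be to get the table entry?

The table asks for the water concentration that halves swimming after 18 hours, and my first run brackets it, with 87% of control at 0.5 mM and 30% at 5 mM. Interpolating on a log scale gives about 2.2 mM, but a tenfold gap leaves the slope too uncertain for that to be the entry.

Could the exposure be misleading me? Valproate is mostly ionized at pH 7.2, so the larvae may contain much less than the bath, and uptake may be incomplete by morning. That would matter if I wanted potency in the brain. However, effluents will be compared by water concentration at a fixed time, so uptake is already part of the quantity I want. Measuring tissue levels would not change the number.

Compound loss or drifting pH could distort it, but the baths stayed within 5% of nominal and the pH held. The controls account for sodium, and randomization deals with plate position. Survival and normal appearance argue against the larvae slowing because they are dying. I cannot distinguish sedation from subtler metabolic toxicity, but the table does not ask for a mechanism.

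What remains is the shape of the curve and variation between clutches, and three more clutches can address both together. The range should extend a little beyond 5 mM to define the lower part of the response.

I will run 0.5, 1, 1.5, 2.2, 3.3, 5 and 7.5 mM with sodium-matched controls in each clutch, using about twelve larvae per group and the same protocol. I will fit each clutch for the concentration giving half its control distance, then enter the geometric mean with its confidence interval, stating the pH. My one added precaution is to track at the same hour each morning, since baseline activity follows the clock. I am confident this will give a sound entry, and I expect it between 1.5 and 3 mM.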